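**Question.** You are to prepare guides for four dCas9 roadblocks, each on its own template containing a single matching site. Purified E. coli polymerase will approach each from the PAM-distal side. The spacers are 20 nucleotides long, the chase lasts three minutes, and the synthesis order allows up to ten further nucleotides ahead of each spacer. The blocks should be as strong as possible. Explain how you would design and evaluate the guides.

**Model answer.** Binding elsewhere on the DNA is a natural worry, but each template offers only one matching site.

The important choice concerns material added at the edge that takes the impact. It is tempting to think that anything placed there gets in the way. However, when an obstacle is removed by unpeeling a strand, an addition that hangs free probably gives the process somewhere to start.

In these collisions, polymerase re-forms the DNA duplex and pushes the guide out, beginning at its 5′ end. Filling the ten available positions with arbitrary sequence would therefore raise read-through, and saturating the targets would not compensate.

What an extension pairs with decides its effect. An unpaired 5′ tail weakens the block, whereas an inverted repeat that pairs with the displaced DNA strand bridges the bubble and strengthens it. I would add six or seven such nucleotides and leave the other positions unused. Each repeat must be designed for its own target, since a common extension would not pair at all four. This should bring read-through from roughly 40% to roughly 10%.

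I would test every design against an unmodified guide and one with a noncomplementary tail, holding chase time and GreB constant and correcting for occupancy and spontaneous loss. Successful bridging should also abolish the PAM-distal force dip in most DNA unzipping traces.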